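A neuroscientist would naturally assume that a calcium indicator more sensitive to single nerve impulses gives bigger peaks during visual stimulation. A faster one can give much smaller peaks, partly because the microscope misses them between frames. Thresholds inherited from its predecessor then classify normal animals as abnormal.

Microbiologists likewise expect one multiplier to convert antifungal peptide doses from buffer to growth medium. But one peptide loses most of its potency while a relative loses none, probably partly because they tolerate salt differently. Each rule treats a property of its source as universal.

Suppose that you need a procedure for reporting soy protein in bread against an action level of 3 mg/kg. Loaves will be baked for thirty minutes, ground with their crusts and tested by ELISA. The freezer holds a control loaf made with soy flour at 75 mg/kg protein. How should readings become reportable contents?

Any factor from that loaf would be used far from where it was measured, and would assume equal recovery there. It is our inherited threshold, or our universal multiplier. We should suspect under-reporting, because baked egg can show about 80% recovery at high levels and half that at traces, even with excellent precision. The cause is unknown, and soy may differ. Unlike the imaging case, we needn't have changed any reagent: concentration alone calls for recalibration.

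1. Add diluted soy premix to dough to give 0, 1.5, 3, 6 and 15 mg/kg protein, calculated on baked weight.
2. Extract each several times with the samples.
3. Interpolate between adjacent references unless recovery proves flat. Never extrapolate below the lowest.
4. Release only bread reading below an independently prepared 3 mg/kg reference by more than the measurement uncertainty.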